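Labels named for one target often have others, whose contribution is then booked under the wrong name.

Calcein is used to follow bone mineral in live fish. On the zebrafish jaw, it also enters dead cells capping small skin spikes. When those caps are shed, the bone seems to lose mineral.

VGAT-Gal4 is a fly genetic tool aimed at neurons that release the transmitter GABA. It also reaches insulin-producing cells, which regulate growth, so changes in body size can be blamed on the wrong neurons.

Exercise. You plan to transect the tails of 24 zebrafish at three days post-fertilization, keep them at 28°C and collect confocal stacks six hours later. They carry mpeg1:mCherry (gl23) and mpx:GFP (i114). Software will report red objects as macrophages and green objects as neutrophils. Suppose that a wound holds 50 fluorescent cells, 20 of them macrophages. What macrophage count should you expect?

Solution. The software accepts a single colour as proof of cell type, so anything else of that colour raises the total. Here the counterparts of the skin caps and insulin cells are neutrophils, some of which express gl23. With these lines at this wound, they make up roughly 14% of labelled cells. Expect about 27 "macrophages", a third too many.

Unlike the caps, red neutrophils mingle with the target and cannot be masked by position. Use the green channel instead. Slice by slice, classify cells as red-only (R), green-only (G) or evenly filled with both (D), leaving red cells with mere green inclusions in R. Report G + D as neutrophils and R as macrophages.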